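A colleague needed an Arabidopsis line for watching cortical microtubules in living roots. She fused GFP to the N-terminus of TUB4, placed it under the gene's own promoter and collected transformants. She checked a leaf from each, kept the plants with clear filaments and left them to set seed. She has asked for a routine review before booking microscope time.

Remake the construct with alanine replacing Thr166, and select the new lines by their roots. The leaf check gives false reassurance, because the unmodified fusion enters shoot microtubules while remaining in the cytosol of root cells. Additional transformants will probably do the same, and a 35S promoter would cost growth and survival. Removing this phosphorylation site produces strong root labelling.

The rest of the design can stay, including N-terminal GFP and roughly 1.5 kb of TUB4 promoter. Number the residue from the methionine that begins tubulin itself.

She should inspect about ten independent T166A lines in the relevant root cells, using her present plants for comparison. Labelling is scored by dividing filament crossings by the length of a line drawn across the cell, with a separate microtubule label confirming the peaks.

Growth defects have not been reported, but the evidence is descriptive, so she should measure root elongation, skewing and twisting against untransformed controls. Any later work on dynamics, NEK6 or tubulin phosphorylation will need an independent marker as well.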